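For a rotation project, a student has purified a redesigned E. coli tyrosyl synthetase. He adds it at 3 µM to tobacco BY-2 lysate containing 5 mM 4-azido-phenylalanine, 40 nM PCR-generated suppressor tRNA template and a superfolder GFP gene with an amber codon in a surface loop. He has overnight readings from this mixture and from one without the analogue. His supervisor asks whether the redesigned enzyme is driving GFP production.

Fluorescence that depends on this analogue can have two sources in BY-2 lysate. One is the added synthetase. The other operates without it, apparently because host enzymes put the analogue on the E. coli suppressor tRNA.

Question 1. What do his existing readings establish?

Answer. They show how much readthrough natural amino acids support and whether the analogue raises the signal. They cannot assign that rise to his protein, because withholding analogue silences both sources together. Even a misfolded enzyme could appear successful.

Question 2. How can he measure what his protein adds?

Answer. He should split one master mix, giving half the purified synthetase (C) and half plain enzyme buffer (H). This is the deciding comparison, and it needs replicates. Alongside it go the analogue omission, a template-free blank and an amber-free GFP reference (R). He should keep using purified enzyme, since a transfer of lysate still expressing it is likely to give very little reporter.

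He then deducts the blank from each value and computes C/R for total suppression, H/R for the host alone and (C − H)/R for the gain. A gain that holds up on repetition is his evidence of activity. It measures neither turnover nor the proportion of GFP his enzyme supplied, as the two routes compete for tRNA and ribosomes.

Question 3. What should follow, particularly if C and H are indistinguishable?

Answer. He should withhold credit, even if changing the enzyme dose leaves the wells equally bright. The protein might be inactive or overshadowed. With both values near R, he should lower analogue or tRNA template and retest several doses, including none.

An additional substrate that the enzyme accepts, such as O-propargyl-tyrosine, provides a cross-check when given separate omission controls. Finally, mass spectrometry or click labeling verifies incorporation without revealing the enzyme responsible.

No host enzyme has been identified, and the evidence is preliminary. He should remeasure H for every analogue, tRNA and lysate, trusting his original design only where H is at background.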